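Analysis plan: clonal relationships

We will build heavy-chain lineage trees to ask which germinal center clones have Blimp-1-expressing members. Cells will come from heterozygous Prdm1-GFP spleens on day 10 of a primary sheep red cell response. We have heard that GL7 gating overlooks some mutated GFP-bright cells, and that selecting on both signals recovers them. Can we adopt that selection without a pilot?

Yes, as a working default, because the pattern is established for this reporter, tissue, antigen and day. It has not been shown to raise yield or purity, and fraction sizes will be measured during the main experiment.

The choice matters because a clone whose GFP-positive members lack GL7 would otherwise appear to have none.

From B220-positive, IgD-low, CD95-positive cells, we will index-sort GL7-positive dim, GL7-positive bright, and GL7-low or negative bright fractions, thresholding GFP on wild-type germinal center cells. We will omit GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, as both would contribute mainly unmutated sequences. GL7-low dim cells will be stored separately. No zone gate or CD138-only exclusion will apply.

GFP-negative germinal center cells will supply the comparison clones, and follicular B cells the mutation background. Trees will be built within each mouse from in-frame sequences without premature stops, using bases of quality 30 or above.

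We will proceed without a pilot and score a clone as having Blimp-1-expressing members if it appears in any of the three retained fractions.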